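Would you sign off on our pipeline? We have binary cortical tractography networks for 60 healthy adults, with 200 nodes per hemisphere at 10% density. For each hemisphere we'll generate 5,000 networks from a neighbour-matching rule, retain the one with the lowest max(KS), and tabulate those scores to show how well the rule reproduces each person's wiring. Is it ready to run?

Your table asks one aggregate number to vouch for every kind of connection. Whenever an aggregate responds unevenly to its ingredients, success with the influential ones can conceal failure with the rest.

For you, convincing local clusters could conceal missing long tracts, so the table would overstate how much of anyone's wiring you had reproduced.

You couldn't guess this from the formula, but in human connectomes max(KS) suffers more when short edges are moved than when long ones are, with lengths matched. That is probably because short edges complete so many triangles. Moving long edges nevertheless does more to relocate hubs, so their accuracy needs its own measurement.

Run it once you've added three things. Split edges at about 30 and 90 mm, and give the proportion of real edges recovered and of generated edges that are false in each band. Compute the rank correlation between modelled and real nodal degrees. Finally, score pairs of your participants against each other. Call the rule convincing only if it reaches their range on both max(KS) and degree correlation.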